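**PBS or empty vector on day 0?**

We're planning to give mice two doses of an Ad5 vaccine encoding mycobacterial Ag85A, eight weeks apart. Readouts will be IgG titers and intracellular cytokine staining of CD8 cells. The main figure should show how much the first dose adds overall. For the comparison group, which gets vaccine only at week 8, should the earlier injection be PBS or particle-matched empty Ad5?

**Accepted answer**

Choose PBS. Leaving out the prime means leaving out its particles as well as its antigen.

Empty Ad5 looks like the tighter match, but it is an active treatment. It usually leaves mice with smaller or absent antibody and CD8 responses to whatever antigen the next Ad5 dose encodes. That lowers your reference and flatters the prime.

Ideally, keep it as a supporting arm and run vaccine/vaccine, PBS/vaccine, empty/vaccine and PBS/PBS. Sample at week 10 and at your final time point, then work out three differences:

- Vaccine/vaccine minus PBS/vaccine gives the overall gain.
- Empty/vaccine minus PBS/vaccine gives the vector's effect.
- Vaccine/vaccine minus empty/vaccine gives the priming antigen's contribution.

Not every lab sees the same vector effect, and binding antibodies can even increase with some antigens. Test the second difference in both directions, with separate confidence intervals for IgG and CD8 cells. Call the bias small only if the interval is tight around zero and the responses are detectable.

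Put vaccine/vaccine against PBS/vaccine in your main figure.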